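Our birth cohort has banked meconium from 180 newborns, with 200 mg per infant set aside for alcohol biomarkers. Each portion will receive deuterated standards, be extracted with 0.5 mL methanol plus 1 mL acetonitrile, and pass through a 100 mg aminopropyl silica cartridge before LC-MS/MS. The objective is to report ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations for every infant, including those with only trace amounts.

Concentrations obtained by a quick elution with ammonia in methanol would be least trustworthy in the trace samples. That eluent performs well on standards, but brings meconium interferences off with the analytes. Using 5% formic acid in methanol also contaminates EtG.

We will therefore condition with methanol and 1% aqueous formic acid, load, rinse with methanol and dry for 3 minutes. Using fresh solutions in 1 mL portions throughout, we will continue in this order:

1. We will collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. Replacing methanol with acetonitrile keeps EtG and impurities on the sorbent.
2. We will remove impurities with 1% formic acid in methanol, then methanol, and dry for 3 minutes. This wash is known to spare EtG only after the ammonia step.
3. We will collect EtG with 3% formic acid in methanol.

Eluates will be dried separately under nitrogen at 50 °C and reconstituted in 100 µL of 0.1% aqueous formic acid. Calibration will be matrix-matched. Because support is limited to one sorbent brand, we will examine all fractions from spiked meconium before thawing cohort specimens.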